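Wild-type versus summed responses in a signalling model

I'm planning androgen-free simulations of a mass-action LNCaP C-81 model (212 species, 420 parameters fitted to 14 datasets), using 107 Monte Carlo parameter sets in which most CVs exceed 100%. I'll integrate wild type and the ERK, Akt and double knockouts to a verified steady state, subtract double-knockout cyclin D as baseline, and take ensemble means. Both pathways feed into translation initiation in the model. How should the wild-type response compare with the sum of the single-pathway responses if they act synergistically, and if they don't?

Let's call steady-state cyclin D in wild type W, in the Akt knockout E (ERK working alone), in the ERK knockout A, and in the double knockout B. Cyclin D reflects synthesis balanced against degradation, and B captures whatever is made without either pathway. We compare W − B with (E − B) + (A − B), so the excess is S = W − E − A + B. Baseline production cancels, and verified steady states rule out differences in timing.

Could averaging create synergy? If the pathways simply add, S is zero in every parameter set, and its mean is also zero however widely the parameters vary. A few high-output sets could still dominate a positive mean. To mislead us, they would have to outweigh an additive or subadditive majority. Large parameter CVs alone don't establish that, because all the sets were fitted to the same data and can give similar outputs. We already have four matched values per set, so the fraction with positive S shows how general the effect is at no extra cost.

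Does convergence on translation initiation guarantee synergy? It doesn't, because the inputs can multiply if they relieve different limiting steps, add if they supply independent flux, or overlap if either nearly saturates a shared initiation pool. Saturation could hide upstream cooperation, but the cyclin D response would then really be non-synergistic, which is what we are testing.

So with synergy, the wild-type response should exceed the sum of the two baseline-subtracted single-pathway responses. Without it, wild type should equal the sum if they are additive, or fall below it if they are redundant or saturating. For example, single responses of 2 and 3 predict 5, so 8 indicates synergy and 3.5 indicates overlap. The planned comparison is sound, and we would report mean S alongside its spread across the 107 sets.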